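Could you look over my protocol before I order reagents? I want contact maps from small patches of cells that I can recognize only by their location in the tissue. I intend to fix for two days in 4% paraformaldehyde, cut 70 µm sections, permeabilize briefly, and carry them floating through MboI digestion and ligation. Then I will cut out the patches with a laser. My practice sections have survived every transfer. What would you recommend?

Cut your sections at about 10 µm, or roughly one nuclear diameter. A 70 µm section can look perfect throughout the protocol while MboI leaves it largely undigested, giving the ligase few ends to join.

Change the fixation too, since days in 4% can shut out even micrococcal nuclease. Give small blocks 4 h in 1% paraformaldehyde at 17°C and add glycine afterward. This makes liver strong enough for thin sectioning and hot detergent.

Replace your brief permeabilization with 0.2% Tween-20 lysis buffer (20 min, on ice), 1.2% SDS (1 h, 65°C) and 1% Triton X-100 (15 min, 37°C). Continue with MboI (overnight, 37°C), biotin fill-in (2 h, 37°C) and ligase (8 h, 25°C). Then pool matching patches until you have at least 600 nuclear profiles.

The cutoff has been examined only narrowly, in mouse liver, so try several thicknesses of your tissue with MboI itself. On a gel, look for fragmentation that ligation reverses. If your question requires whole nuclei, these sections will not suit it.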